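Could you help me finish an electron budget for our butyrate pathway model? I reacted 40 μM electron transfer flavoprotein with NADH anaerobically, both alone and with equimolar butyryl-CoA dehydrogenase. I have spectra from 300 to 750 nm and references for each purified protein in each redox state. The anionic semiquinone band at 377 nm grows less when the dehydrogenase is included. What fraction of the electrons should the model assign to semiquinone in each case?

Ordinarily you would fit those references, but binding can weaken semiquinone absorbance even while increasing its yield, so your budget could get the dehydrogenase's effect backwards.

Make semiquinone anaerobically with dithionite, add dehydrogenase without further reductant, and compare with the dilution-corrected sum of their separate spectra. A drop without partner reduction suggests an optical effect; exclude radical loss by electron paramagnetic resonance (EPR). Then count radicals in both frozen reaction endpoints by nonsaturating EPR against spin standards, subtracting resting signals. Divide each concentration by twice the NADH consumed to obtain your fractions.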